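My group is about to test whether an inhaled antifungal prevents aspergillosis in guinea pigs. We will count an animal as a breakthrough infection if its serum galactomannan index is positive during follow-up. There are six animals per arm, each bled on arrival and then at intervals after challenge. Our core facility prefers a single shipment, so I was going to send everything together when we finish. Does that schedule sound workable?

Send the arrival sera now, and read them before assigning arms or starting prophylaxis. An animal with persistent background galactomannan would be scored as a breakthrough, and a final shipment would reveal that too late to replace it. Subtraction is unreliable because high background can hide change.

Set a cutoff in advance, starting from 0.5, retest positives on fresh blood, and replace persistent ones. Read another sample within a day before challenge. Follow-up sera can travel together. The evidence is limited and comes from rabbits, so check your guinea pigs before ordering many spares.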